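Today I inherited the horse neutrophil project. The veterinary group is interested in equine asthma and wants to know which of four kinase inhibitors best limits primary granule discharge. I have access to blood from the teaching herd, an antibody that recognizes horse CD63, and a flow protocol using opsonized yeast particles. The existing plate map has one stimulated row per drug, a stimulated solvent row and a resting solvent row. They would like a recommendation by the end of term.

What the group cares about is the enzyme that leaves the cell, and this plate map measures only a membrane protein. Other vesicles carry CD63 too. I could see about half the usual staining with a drug that completely stops myeloperoxidase (MPO) release, while a drug acting elsewhere lowers both equally. The basis for that concern is slim and comes from mouse cells, so I will measure both in horses without assuming any conversion.

The lone resting row also bothers me. Disturbed kinase signaling can reduce CD63 before any stimulus arrives, and I would be crediting that drop as inhibition. Short drug exposures may shift it little, but extra wells will tell me.

1. I will find an ELISA validated for equine MPO and pilot the particle dose. The signal may merely double, so the scatter will determine my replication.
2. Each drug and the solvent will get resting and stimulated wells, with identical cell counts and exposure times.
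3. I will chill and spin the plate, then freeze the supernatants at −80°C with protease inhibitors. I will try dilutions of 1:30 to 1:50 and adjust to fit the standards.
4. I will stain intact cells for viability, a neutrophil marker and CD63, recording brightness and percent positive. Toxic treatments are out, since dying cells spill MPO.
5. For each horse and readout, I will subtract each treatment's resting value from its stimulated value. Percent inhibition is then 100 × (1 − drug increment / solvent increment).
6. My recommendation will follow average MPO inhibition over at least three independent experiments, with ties wherever noise covers the gap.

I will also report CD63 inhibition, resting CD63 relative to solvent, and each treatment's fold rise. A shifted baseline calls for permeabilized staining of total CD63. Conflicting readouts call for following cargo and checking elastase. Finally, I need an uptake assay, because a drug might simply stop the cells from eating the yeast.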